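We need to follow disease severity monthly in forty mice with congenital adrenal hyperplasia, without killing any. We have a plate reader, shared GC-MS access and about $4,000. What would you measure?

I'd measure plasma progesterone by ELISA monthly, along with weekly body weight and condition. Assuming your mice are 21-hydroxylase deficient, progesterone is the main precursor that accumulates. Adult mouse adrenals essentially lack CYP17, so the clinical markers 17-hydroxyprogesterone, androstenedione and pregnanetriol are poor choices.

Take 60 to 80 µL from the saphenous or tail vein, giving roughly 30 to 40 µL of plasma, and freeze it in two aliquots at −80 °C. Bleed at the same time of day, within two to three minutes of touching the cage, and at a fixed interval after any steroid dose. Analyze the sexes separately and take vaginal smears afterward, since ovarian progesterone can mimic worsening disease. Affected mice tolerate stress and fluid loss poorly, so keep them warm, don't fast them, and agree on a rescue plan with your vet.

Forty mice in duplicate plus standards and controls slightly overfill one plate. At roughly $300 to $450 per plate, eight plates should cover a pilot and six months for $2,400 to $3,600. For a year, bleed monthly but assay alternate months first. Choose a kit that accepts small volumes, and use a few mutants and wild types to check group separation, parallel dilution and whether extraction is needed. Buy one lot and run the same pooled plasma on every plate, so drift doesn't look like progression.

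Spend what's left on corticosterone at baseline and the end, checking cross-reactivity because high precursor levels can inflate it. I'd skip routine ACTH, which is noisy and needs too much plasma. If salt wasting is your main interest, measure renin instead of corticosterone.

Urine GC-MS is the better option if the mice tolerate bleeding poorly and instrument time is nearly free. Collect spot urines on clean plastic and normalize to creatinine. Mice hydroxylate steroids extensively, so target tetrahydroprogesterone with three extra hydroxyls (tentatively at 6, 11 and 16), which rises in affected mice of both sexes and which a human panel can miss. Compare mutant and wild-type pools of each sex in full scan first to find the peak, then check that it follows plasma progesterone, since it isn't validated for tracking severity. Use tetrahydrocorticosterone only as a supporting marker in females, as it can be undetectable even in healthy males.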